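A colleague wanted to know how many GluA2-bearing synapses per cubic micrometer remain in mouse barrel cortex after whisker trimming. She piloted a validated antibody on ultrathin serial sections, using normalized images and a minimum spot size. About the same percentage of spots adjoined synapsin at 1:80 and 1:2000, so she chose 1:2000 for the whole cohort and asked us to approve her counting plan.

Her plan could miss half or more of the detectable synapses. With this processing, dilution tends to remove synaptic and nonsynaptic spots together, so a steady percentage says little about completeness. Before staining the cohort, she should divide the number of GluA2–synapsin pairs by the imaged volume at each pilot dilution, keeping one probability cutoff. She should then use a dilution that preserves this density, giving some up only for a substantially better percentage. Evidence on the size of the loss is limited, but her existing images will reveal it.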